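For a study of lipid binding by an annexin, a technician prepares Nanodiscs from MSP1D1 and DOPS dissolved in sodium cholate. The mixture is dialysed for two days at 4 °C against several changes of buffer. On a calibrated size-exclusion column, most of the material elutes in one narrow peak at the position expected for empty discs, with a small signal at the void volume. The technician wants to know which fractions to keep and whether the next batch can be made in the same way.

A trace like this arises because the column sorts particles by their size in solution. Large aggregates emerge first, discs follow, and absorbance at 280 nm mainly reports the scaffold around them. A narrow peak at the expected volume therefore indicates a reasonably uniform population.

Assembly temperature deserves special attention when methyl-β-cyclodextrin is used to capture detergent. That capture is fast, and lipid exchange in the cold probably cannot keep pace. DOPS then gives lower, broader, earlier peaks despite being fluid, which is why such reactions are run for 10–15 minutes at about 30 °C.

This batch was made by dialysis. Cholate left through the membrane over many hours, so there was no sudden withdrawal of detergent, and the argument for warming does not carry over. The trace can be read in the ordinary way. The technician should discard the void fractions, pool the centre of the main peak, and measure the scaffold concentration, allowing two scaffolds per disc. The next batch can be dialysed at 4 °C exactly as before.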